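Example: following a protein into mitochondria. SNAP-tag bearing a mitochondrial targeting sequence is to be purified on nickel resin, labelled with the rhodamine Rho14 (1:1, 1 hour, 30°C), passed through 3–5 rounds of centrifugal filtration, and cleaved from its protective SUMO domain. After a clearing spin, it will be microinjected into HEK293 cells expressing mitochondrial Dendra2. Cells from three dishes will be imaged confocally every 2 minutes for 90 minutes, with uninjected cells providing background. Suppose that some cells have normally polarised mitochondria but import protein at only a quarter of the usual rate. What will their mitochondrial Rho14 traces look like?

Let's start with what the microscope sees, which is Rho14 wherever Dendra2 marks mitochondria. It can't tell us what the dye is attached to. So what would we see with no import at all? Lipophilic, cationic rhodamines can accumulate in polarised mitochondria by themselves, and uninjected cells wouldn't reveal that. If free dye dominated, our slow importers would light up about as quickly as normal cells.

How much could we be carrying over? At 1:1 labelling, SNAP's covalent reaction should consume most of the dye within the hour. Even if a fifth remains, three to five filtration rounds at roughly tenfold each would nominally leave 0.02% or less. Sticky dye will wash out less efficiently, but we would need hundreds of times that residue to rival the imported signal. Mitochondria can concentrate only the tiny amount we inject, so this should be at most a small early offset.

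Could the attached dye carry the protein in? One small cation can't pull a protein of over 20 kDa through the membranes without the import machinery. Surface binding and overlapping cytosolic fluorescence could add a baseline, but should settle quickly, whereas import keeps accumulating. The clearing spin also removes larger aggregates that might resemble mitochondria.

So we expect the affected cells to show a clearly slower rise in mitochondrial Rho14, with about a quarter of the normal initial slope after we subtract the baseline and allow for the amount injected. Their cytosolic signal should drain more slowly too. As a rough illustration, if normal uptake has a 20-minute half-time, theirs would be 80 minutes, reaching about 55% of completion at 90 minutes against 95%. We should therefore compare early slopes, because the endpoint gap narrows as normal cells exhaust their precursor.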